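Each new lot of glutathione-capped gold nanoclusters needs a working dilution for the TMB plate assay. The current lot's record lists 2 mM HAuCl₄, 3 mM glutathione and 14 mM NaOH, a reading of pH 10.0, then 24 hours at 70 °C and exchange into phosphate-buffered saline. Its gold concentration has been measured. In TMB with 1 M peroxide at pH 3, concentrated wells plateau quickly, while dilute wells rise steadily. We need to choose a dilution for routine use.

The rate at which these clusters oxidize TMB depends strongly on the pH at which they grew. A mixture heated without base sits near pH 2 and gives a far slower catalyst, which is usually worth remaking. This lot was at pH 10 before heating, so that concern does not apply, and an ordinary dilution series is all it needs.

1. Prepare twofold dilutions in replicate, with cluster-free wells, because TMB and peroxide produce some color by themselves.
2. Start the reactions in the existing pH 3 mixture and read promptly at 652 nm. The acidic conditions already suit the catalyst.
3. Fit the initial straight portion of each trace and subtract the blank slope. Exclude wells that bend too early to fit, since they understate the rate.
4. Plot corrected rate against gold concentration to find the range where the two are proportional.
5. Choose a dilution comfortably inside that range and well above the blank, so that daily variation leaves it usable. Record it on the tube and put the lot into service.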